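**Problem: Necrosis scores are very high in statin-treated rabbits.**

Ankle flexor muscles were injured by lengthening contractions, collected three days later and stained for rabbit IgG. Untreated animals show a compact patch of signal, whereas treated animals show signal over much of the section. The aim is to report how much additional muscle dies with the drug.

Counting every IgG-positive fibre as dead is customary, but it includes permeable fibres that may recover. Rescore blind. Positive fibres with normal size and outline, peripheral nuclei and no neighbouring infiltrate are leaky. Reserve "necrotic" for those surrounded or invaded by cells, and give each class as a percentage of all fibres. Survivable leakage rests on limited mouse evidence, so check the same region in rabbits around day 6. Full-sized fibres with peripheral nuclei suggest survival, while small, centrally nucleated fibres expressing embryonic myosin indicate replacement.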